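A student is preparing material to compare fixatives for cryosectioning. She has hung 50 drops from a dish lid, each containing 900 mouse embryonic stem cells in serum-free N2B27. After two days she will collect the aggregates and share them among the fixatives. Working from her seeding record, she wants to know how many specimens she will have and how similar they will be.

**Should she expect 50 matching specimens?**

No. Such drops typically produce multiple unequal aggregates, so she may have several times as many, each holding only part of a drop's cells.

**Why might familiar protocols suggest 50?**

Single aggregates form in drops containing serum and LIF, and in round-bottomed wells containing N2B27. Neither matches both her medium and her vessel.

**What should she do?**

Because the evidence is limited, she should count and measure aggregates in ten intact drops before harvest. Yield is 50 × mean count × fraction recovered. For matched specimens, she should use non-adherent, round-bottomed wells.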